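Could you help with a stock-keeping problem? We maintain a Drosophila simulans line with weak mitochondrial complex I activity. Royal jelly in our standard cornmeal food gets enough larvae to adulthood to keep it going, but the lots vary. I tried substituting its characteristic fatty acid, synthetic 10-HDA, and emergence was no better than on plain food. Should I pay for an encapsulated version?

First see whether your food contains Tegosept (nipagin). This preservative can stress mitochondria, and any added burden from a purified compound could cancel its benefit, even where royal jelly succeeds.

Cook fresh food with and without it. On both, rear mutant and healthy larvae in replicate vials with nothing added, 10-HDA or jelly at your current doses, and watch for mold. Subtract the matching unsupplemented survival from each result. A larger mutant benefit without Tegosept indicates masking, while poorer healthy survival suggests supplement toxicity. Masking is known from only one mutant, but checking yours is cheap.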